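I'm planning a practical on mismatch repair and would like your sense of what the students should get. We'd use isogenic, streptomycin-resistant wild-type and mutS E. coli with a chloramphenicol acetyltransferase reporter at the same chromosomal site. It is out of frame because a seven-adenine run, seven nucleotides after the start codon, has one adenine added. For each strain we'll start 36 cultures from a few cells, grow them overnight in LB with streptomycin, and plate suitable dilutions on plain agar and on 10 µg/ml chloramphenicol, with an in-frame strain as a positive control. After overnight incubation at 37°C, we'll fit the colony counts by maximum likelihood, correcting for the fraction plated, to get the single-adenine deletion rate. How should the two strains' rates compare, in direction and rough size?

I start with the target, which is now a run of eight adenines. Polymerase slips readily on such runs, and MutS recognises the resulting one-base loops very efficiently, so losing it should have a large effect.

Would every resistant colony carry the intended deletion, though? Nearby compensating frameshifts could restore the frame, and efflux mutations can give modest chloramphenicol resistance. I can't assume these cancel in the ratio, because they would make up a larger share of the wild type's few colonies and so shrink the difference. To erase it, however, they would have to outnumber true wild-type revertants a hundredfold or more. That seems unlikely, since the run is a much hotter target than its flanks, and low-level resistant mutants generally grow slowly at 10 µg/ml and are poorly represented after one night. Even a background equal to the true wild-type rate would only halve the ratio.

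I also wonder about the different dilutions. Wild-type plates will receive many more cells, so any leaky reporter expression would show most there. But occasional transcriptional or ribosomal slippage should supply only a small fraction of normal enzyme activity, more likely giving a faint haze than proper colonies. The plated-fraction correction handles the sampling difference, and both strains share the streptomycin-resistant background.

I therefore expect the mutS rate to be much higher, roughly a hundred- to a thousandfold. As rough estimates, that means around 10⁻⁸ to 10⁻⁷ per cell division in wild type and around 10⁻⁵ in mutS. Have students count colonies resembling the in-frame control, and dilute the mutS cultures at least a hundredfold further.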